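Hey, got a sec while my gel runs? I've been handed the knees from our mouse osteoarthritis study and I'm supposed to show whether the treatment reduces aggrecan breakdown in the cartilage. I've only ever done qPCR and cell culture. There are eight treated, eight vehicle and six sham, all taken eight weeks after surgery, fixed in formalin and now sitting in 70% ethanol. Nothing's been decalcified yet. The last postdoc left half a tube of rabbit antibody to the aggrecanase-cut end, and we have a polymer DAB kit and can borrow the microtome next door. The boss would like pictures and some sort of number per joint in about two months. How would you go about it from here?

I'd stain for the cut end (probably NITEGE, but check the tube) and pair it with Safranin O on neighbouring sections. Two months is doable if you start decalcifying now.

Rinse out the ethanol, trim the muscle and rock the knees in 10% EDTA, pH 7.4, at room temperature for about two weeks, changing it every two or three days. Formic acid is faster but risks the epitope. Have them paraffin embedded frontally, then cut 5 µm sections onto adhesive slides at levels about 80 µm apart. Practise on spare knees, or use a histology core, since orientation is the hard part.

Pilot the antibody on vehicle and sham sections at 1:100, 1:300 and 1:1000, with a no-primary control. Try it with and without chondroitinase ABC (0.1 U/ml, an hour at 37°C), as boiling lifts cartilage off slides. A blank no-primary can't exclude the antibody binding something besides the cut end, so look for weaker staining in sham articular cartilage. If it matches vehicle, test cartilage lacking the cut end (ideally from an aggrecanase-resistant mouse) before calling the signal cleavage. Check now that you can reorder the antibody, then stain three matched levels per knee with one lot and a fixed DAB time.

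Working blind, give each joint an OARSI score from the Safranin O and a percentage of antibody-positive area in the remaining medial uncalcified cartilage. Compare treated with vehicle by Mann-Whitney, and photograph joints near each group's median. You need both numbers, because a badly eroded joint can stain weakly simply because its cartilage has gone.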